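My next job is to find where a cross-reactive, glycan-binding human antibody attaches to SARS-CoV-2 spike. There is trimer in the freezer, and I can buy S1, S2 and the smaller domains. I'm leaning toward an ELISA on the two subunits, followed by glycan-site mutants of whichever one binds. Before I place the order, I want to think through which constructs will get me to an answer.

The essential thing is to test the small domains alongside the subunits and trimer. An antibody of this kind can bind the N-terminal domain (NTD) fully and still miss S1, so a blank subunit could steer me away from my best lead. I shouldn't count on that outcome, given that it comes from just one S1 product and one NTD product, but checking is cheap.

I'll match molarities, compare coating with tag capture, and include an antibody that binds both NTD and S1. That control only proves the proteins are there. If capture rescues S1, I'll change formats.

For a positive domain, I'll remove glycan sites singly, expecting that binding could rise or fall. My candidates will be sites whose loss lowers binding against the unmutated domain while a conformation-sensitive antibody still binds.

Those knockouts must then go into the trimer, which can give a different answer. Because losing a glycan can act indirectly, I also need competition with mapped antibodies. I'll order the domains now and assign the epitope only when both trimer tests agree.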